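Fluorescence polarization finds inhibitors by watching them displace a dye-bearing peptide from a protein. Sometimes the dye makes that peptide insoluble, for unknown reasons, although it sits away from the binding motif. Keeping a label clear of the working region doesn't ensure that the molecule behaves as before.

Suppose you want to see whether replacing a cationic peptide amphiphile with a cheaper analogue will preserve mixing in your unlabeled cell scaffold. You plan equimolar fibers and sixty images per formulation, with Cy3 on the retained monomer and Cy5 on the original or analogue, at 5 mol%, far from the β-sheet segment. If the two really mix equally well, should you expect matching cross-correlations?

You too would be counting on distance to make a label harmless, but an added group changes the whole molecule's bulk, charge and greasiness. Your original and analogue each take the assay peptide's place, and probably respond differently to the dye. Their scores may therefore differ in either direction, and you could reject a good substitute. The binding assay can borrow a dye-tolerant ligand, whereas you need these particular monomers.

Reversing Cy3 and Cy5 can move both the mean and distribution of cross-correlation under your conditions, so a consistent color scheme may not cancel the bias. Please bring us both assignments of each formulation for separate analysis. Make the decision with unlabeled samples. Compare how far their plateau circular dichroism departs from additivity across compositions, then use mass spectrometry to compare how closely the monomers' exchange rates converge in D2O. Agreement between these supports a qualitative verdict on the substitute.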